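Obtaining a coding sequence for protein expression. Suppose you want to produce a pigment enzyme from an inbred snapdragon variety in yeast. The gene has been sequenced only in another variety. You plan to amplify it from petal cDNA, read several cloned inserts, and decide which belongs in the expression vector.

Agreement among clones shows only what one primer pair favours. In the inbred Arabis alpina accession Dor, PEP1 has two first exons, and the forward primer determines which coding sequence dominates. Whether snapdragon does likewise is unknown, but checking is cheap. Amplify the same cDNA in another tube, changing only the forward primer; a site just before the start codon is the first to try. Sequence both products backwards across that codon. If they are clean and identical, proceed provisionally. If not, clone both and identify each form's genomic source before choosing an insert.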